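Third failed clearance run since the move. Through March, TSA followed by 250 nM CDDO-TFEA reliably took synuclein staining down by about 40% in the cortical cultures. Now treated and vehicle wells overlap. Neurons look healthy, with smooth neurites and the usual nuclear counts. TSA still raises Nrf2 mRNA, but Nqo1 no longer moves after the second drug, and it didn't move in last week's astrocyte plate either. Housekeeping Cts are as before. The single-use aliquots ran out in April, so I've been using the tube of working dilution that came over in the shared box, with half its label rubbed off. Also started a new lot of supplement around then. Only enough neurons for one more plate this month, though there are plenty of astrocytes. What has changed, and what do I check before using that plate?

The half-labelled tube is the likeliest culprit: it may be degraded, too dilute or not CDDO-TFEA at all. TSA still works, and Nqo1 fails in both cell types, which points to the second drug. Make fresh stock from powder in dry DMSO and freeze single-use aliquots at −80 °C.

On astrocytes, compare vehicle, the old tube and fresh 250 nM drug, with 5 µM sulforaphane as a positive control. Run these with the new supplement and an old or different lot, then measure Nqo1 mRNA after overnight treatment.

If fresh drug works and the tube doesn't, discard the tube. If responses follow the supplement, change lots. If only sulforaphane works, replace the powder, and if nothing does, check the Nqo1 assay on March cDNA. Commit the neurons once induction is back.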